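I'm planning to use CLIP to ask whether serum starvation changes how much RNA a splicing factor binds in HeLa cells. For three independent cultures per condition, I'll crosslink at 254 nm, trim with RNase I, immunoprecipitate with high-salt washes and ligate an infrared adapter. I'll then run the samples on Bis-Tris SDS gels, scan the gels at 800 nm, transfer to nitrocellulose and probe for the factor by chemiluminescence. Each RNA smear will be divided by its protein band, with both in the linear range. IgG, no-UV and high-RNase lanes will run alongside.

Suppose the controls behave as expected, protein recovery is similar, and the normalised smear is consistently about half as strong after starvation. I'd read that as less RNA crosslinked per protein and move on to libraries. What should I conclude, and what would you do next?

Your reading is reasonable, since a consistent twofold drop is larger than the 10 to 20% scatter I would expect from well-behaved band measurements.

The denominator should be sound. UV typically crosslinks only a few percent of the protein or less, so halving that fraction barely changes the main band, and similar recovery means the division is not creating the effect. Starvation may alter a splicing factor's phosphorylation, which could confuse a radioactive kinase label, but your dye arrives by ligation to RNA and should not report phosphate on the protein.

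Scanning the gel means free RNA and adapter have not yet been lost through the nitrocellulose. However, free adapter runs far below most such complexes, and non-crosslinked RNA should also appear in the no-UV lane. Measuring before transfer also keeps uneven transfer of the complexes out of the numerator. A co-purifying protein is harder to exclude absolutely, but high-salt washes and collapse to the expected size with high RNase make it an unlikely source of half the signal.

Starved cells may contain less RNA, so a fixed RNase dose could trim somewhat harder. Each fragment carries one dye regardless of length, though, so modest shortening mostly moves the smear. Losing half the signal would probably require digestion severe enough to shift it visibly towards the high-RNase position. Reduced transcription could also leave less pre-mRNA to bind, but that would be a biological explanation for your result.

I would conclude that about half as much RNA is crosslinked per recovered protein after starvation, leaving open whether affinity, localisation, RNA supply or crosslinking geometry is responsible. Go on to the libraries as planned. They will show where binding is redistributed, while the gel ratio remains your measure of the overall decrease, which normalising to sequencing depth would largely hide.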